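A poor yield from Bacillus grown in acidic, MES-buffered medium seems to show that acidity hinders production of its lipopeptide surfactants. But the yield can be far better with MOPS buffer at the same starting pH. Concentrated MES itself, or an impurity in it, may be suppressing production.

More generally, something added in bulk for one purpose may have enough side activity to defeat the experiment.

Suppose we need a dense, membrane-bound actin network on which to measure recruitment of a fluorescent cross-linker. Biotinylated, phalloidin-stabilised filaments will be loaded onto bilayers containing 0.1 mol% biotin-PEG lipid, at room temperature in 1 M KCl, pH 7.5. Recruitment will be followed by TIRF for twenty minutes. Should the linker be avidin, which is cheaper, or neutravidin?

Both proteins bind biotin tightly, but they must work in molar salt. Like MES, the KCl has a supporting job, reducing stray adhesion, and an unintended effect, though by a different route. It probably screens the attraction that brings negative actin to positive avidin. That surface would stay nearly bare, and the weak cross-linker signal could pass for poor recruitment.

Linker and salt must therefore be chosen together. Avidin loads well at 50 mM KCl, acidic native streptavidin at 0.5–1 M, and neutravidin at either extreme. Whereas the culture needs a different buffer, here we can keep ours and choose neutravidin. Add 10–100 nM actin for ten minutes at a time until coverage stops rising, then rinse with five to ten volumes of loading buffer. Check specificity with a biotin-blocked chamber, which should retain little actin.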